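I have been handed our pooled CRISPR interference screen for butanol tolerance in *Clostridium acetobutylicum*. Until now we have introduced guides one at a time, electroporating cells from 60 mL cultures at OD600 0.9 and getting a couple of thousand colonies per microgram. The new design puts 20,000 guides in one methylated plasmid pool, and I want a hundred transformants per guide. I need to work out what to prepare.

Transformant counts can depend strongly on the culture's age at harvest, possibly because younger cells admit DNA more readily. Our usual cells would need a milligram of plasmid to give two million clones. I will therefore collect at OD600 0.2–0.25, grow about five times the volume to make up the cell mass, and wash twice in ice-cold anaerobic sucrose-phosphate buffer before concentrating 200-fold. A thousandfold gain is possible, but the evidence is thin and laboratories disagree. Before spending the pool, I will pulse one guide plasmid into both preparations, keeping recovery equal.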